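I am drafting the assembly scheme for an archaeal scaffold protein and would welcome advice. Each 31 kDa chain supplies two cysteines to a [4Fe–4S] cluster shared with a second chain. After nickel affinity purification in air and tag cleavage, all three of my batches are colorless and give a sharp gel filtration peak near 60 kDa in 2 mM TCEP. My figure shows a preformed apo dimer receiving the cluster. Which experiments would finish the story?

A protein with no cluster absorbance can still have metal in its cluster site. Zinc, for example, is invisible in your spectrum and can tie two chains together through those four cysteines. TCEP only excludes disulfides, and three batches made alike could all carry the same contaminant. Your figure may therefore have the order of events backward.

The decisive experiment is thorough stripping. Leave some protein in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, overnight at room temperature. Brief EDTA exposure may not do the same job. Then inject stripped and unstripped samples at matched concentrations onto the same calibrated column, using degassed, reducing buffer. A new peak near 31 kDa points to a metal bridge.

Next, locate the link by replacing both cysteines with alanine. Verify the fold by NMR or circular dichroism, and see whether this variant is monomeric regardless of chelation. If the scaffold has another cluster site, remove it in a separate construct to test whether the shared site is enough.

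Then rebuild the dimer. Clear away the chelator and give the monomer 5 mM DTT and up to twelve equivalents each of ferric chloride and sodium sulfide, anaerobically overnight. After desalting, cluster-driven assembly gives a colored dimer peak, while the variant stays monomeric. Roughly half the protein may remain unloaded.

Measure iron and acid-labile sulfide straight away, as the cluster can decay over hours. Provided the monomer carries none, clusters per dimer = (bulk iron per two subunits)/(4f), with f the fraction of protein that is dimeric. Deduct clusters bound elsewhere to get bridging occupancy.

If everything agrees, draw monomers pairing upon cluster binding. Keep your present figure if the dimer survives mutation and confirmed metal removal. Precedent here is limited and does not identify the metal, so obtain elemental analyses before and after chelation.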